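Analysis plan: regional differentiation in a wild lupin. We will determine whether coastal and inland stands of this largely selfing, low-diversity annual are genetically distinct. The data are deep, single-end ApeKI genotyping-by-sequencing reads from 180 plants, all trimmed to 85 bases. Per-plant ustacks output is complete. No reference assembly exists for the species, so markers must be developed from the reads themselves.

Loci will be merged by rerunning ustacks, because cstacks can omit most shared tags without reporting a problem, especially at high coverage. All consensus sequences will receive unique names incorporating the plant identifier and enter one FASTQ with fixed high qualities. We will specify `-m 1`, as each entry is a complete locus, and `-M 1`, given the low diversity.

Tags occurring in at least 90 different plants will undergo all-against-all blastn. One member of each group sharing at least 98% identity will remain, preventing alleles from drawing reads to separate references and concealing SNPs. Bowtie 2 alignment and GATK calling will follow, with an eight-read minimum per genotype.

Because this approach has had limited testing, on older software, we will verify that it captures nearly all shared tags from a matched cstacks run and that yield plateaus across increasing read subsamples. We will also vary mismatch and identity settings, tightening them if excess heterozygosity suggests merged paralogs.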